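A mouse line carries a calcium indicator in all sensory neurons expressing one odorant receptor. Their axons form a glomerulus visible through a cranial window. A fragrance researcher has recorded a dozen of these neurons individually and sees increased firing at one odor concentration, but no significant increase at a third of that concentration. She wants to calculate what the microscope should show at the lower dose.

The decisive detail is that hundreds of similarly tuned axons or more share this glomerulus, whereas the electrodes sampled twelve cells. Carrying their null over to imaging ignores that difference.

A Poisson neuron with baseline rate r produces a count with variance rT in time T. Its rate therefore has standard deviation σ = √(r/T). Let odor add Δr. Summing N independent neurons gives a signal NΔr against noise σ√N, so

d′ = Δr√N/σ.

For N = 300, the ideal gain over twelve averaged cells is √(300/12) = 5. Optical noise and correlations, including those from breathing, reduce it.

She should insert a Δr allowed by her confidence interval and dose-response curve. With clear firing at a nearby dose, a faint, resolvable signal is a reasonable prediction. The supporting evidence is slim and from insects, so she should test it by averaging whole-glomerulus ΔF/F within each mouse, against solvent and across concentrations.

The derivation assumes that calcium tracks spikes. Treatments can alter that relationship, so claims about changed receptor sensitivity also require spike dose-response curves.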